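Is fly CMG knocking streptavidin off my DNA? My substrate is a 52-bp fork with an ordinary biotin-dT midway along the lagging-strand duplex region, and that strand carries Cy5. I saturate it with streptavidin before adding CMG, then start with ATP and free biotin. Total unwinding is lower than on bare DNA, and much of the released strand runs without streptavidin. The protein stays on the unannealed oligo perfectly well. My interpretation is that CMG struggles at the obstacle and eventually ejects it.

Both observations could occur without any struggle.

The oligo is a misleading control, because streptavidin is stable on single strands but leaves standard internal biotin-dT in duplex DNA unaided. Incubate your bound fork with free biotin and no CMG, matching the assay's time and temperature. If much of the shift disappears, move to a PEG4 linker or traptavidin, which releases biotin roughly ten times more slowly, and check again.

The lower yield may come from saturating the fork beforehand. That can remove about half the signal, most likely by crowding CMG as it loads, although the mechanism is an inference. Give 5 nM bare fork two hours at 37°C with 50 nM CMG and 0.1 mM ATPγS. Next, add enough traptavidin to shift all the DNA. Start with 2.5 mM ATP plus excess biotin, and allow 10 minutes at 30°C.

Put traptavidin-first and traptavidin-free samples on the same unheated native gel. If late addition restores the yield and the released Cy5 strand remains shifted, CMG is passing the protein and leaving it attached.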